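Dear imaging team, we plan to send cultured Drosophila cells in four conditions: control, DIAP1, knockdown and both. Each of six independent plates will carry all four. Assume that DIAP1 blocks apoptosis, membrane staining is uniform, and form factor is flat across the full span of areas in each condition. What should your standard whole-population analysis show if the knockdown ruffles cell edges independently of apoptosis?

Plate variation is the usual concern, but having every condition on every plate deals with it. Your design also resembles ones where a treatment shifts a shape score indirectly, by changing how big things are. In fly intestinal stem cells, DIAP1 alone can increase area, and convolution rises with area, so apparent persistence must be judged against DIAP1-only cells of similar size.

That route needs a link from size to shape, which your cells, as specified, lack. Even if DIAP1 enlarges them, the extra area won't lower their form factor.

Expect similarly low values for the knockdown and the combination, both below DIAP1 alone. We'll run the standard analysis on all cells and compare condition medians, with plates as replicates.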